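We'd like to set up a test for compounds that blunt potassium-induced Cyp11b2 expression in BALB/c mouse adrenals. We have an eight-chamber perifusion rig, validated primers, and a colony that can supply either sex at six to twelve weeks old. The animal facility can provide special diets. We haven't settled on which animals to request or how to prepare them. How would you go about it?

An inhibition assay needs a response to inhibit, and you are about to choose the donors that must supply it. It's tempting to treat them as interchangeable when they all respond in life, but they may stop being equivalent once the organ is on its own.

The usual choice would be males, to avoid the estrous cycle, or an even mixture. In C57BL/6 tissue, though, 90 minutes at 5 mM K+ instead of 3 mM roughly doubles Cyp11b2 mRNA in females, with no detectable change in males. The cause is unknown, so I can only suspect the same of BALB/c. If it holds, males would leave you nothing to block, and pooling would about halve your signal.

Request six eight-week-old females for a vehicle-only pilot. Feed them a potassium-deficient diet overnight, an established step of unproven necessity. Quarter the glands, equilibrate at 3 mM for 30 minutes, and give vehicle for 60. Then move one gland from each mouse to 5 mM for 90 minutes. If your strain behaves similarly, the paired glands should differ by about one cycle, and you can begin testing compounds in females.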